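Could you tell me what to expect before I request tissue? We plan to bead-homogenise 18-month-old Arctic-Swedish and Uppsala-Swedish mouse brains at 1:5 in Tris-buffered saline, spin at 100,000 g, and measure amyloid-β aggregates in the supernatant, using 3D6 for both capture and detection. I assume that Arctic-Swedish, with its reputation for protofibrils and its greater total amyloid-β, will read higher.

You are predicting the contents of one fraction from the reputation of the whole tissue. That can fail when a separation discards most of one sample's target but lets another's through.

With these mice, the upset needs a spin mild enough to leave large particles suspended. At 16,000 g, Uppsala-Swedish extracts read highest, probably because homogenisation scatters fragments of their loose plaques into the liquid, while dense cores sediment.

Your spin, however, is 100,000 g, which clears the large material responsible for that lead. At this force Uppsala-Swedish falls below the dense-plaque lines, so plaque type and spin together support your expectation. Arctic-Swedish should read higher, although I can't give you a fold difference. Request that tissue, prepare it as planned, and run your usual dilution series.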